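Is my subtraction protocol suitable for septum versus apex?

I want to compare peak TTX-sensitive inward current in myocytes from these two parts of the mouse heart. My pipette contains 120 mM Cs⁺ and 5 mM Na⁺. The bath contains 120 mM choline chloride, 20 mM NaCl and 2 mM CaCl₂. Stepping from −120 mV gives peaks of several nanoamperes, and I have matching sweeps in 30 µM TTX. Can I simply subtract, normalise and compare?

TTX subtraction returns the net flow of all ions through the blocked channels, including a little outward Cs⁺ current. That matters in a Na⁺-free bath, where the only inward signal is a tiny Ca²⁺ current. Cs⁺ efflux can then hide the signal altogether, and the pipette needs impermeant N-methyl-D-glucamine instead.

Your bath contains 20 mM Na⁺, and your nanoampere peaks are ordinary Na⁺ currents. The channel strongly prefers Na⁺, so Cs⁺ contributes very little at the peak. Keep your internal solution and proceed as planned.

1. Check every recording for stable leak and access resistance across the control and TTX periods. Any drift ends up in the subtraction.
2. Check voltage control. Multiply peak current by the series resistance left after compensation, and accept errors of only a few millivolts. Exclude cells with notched traces or an abrupt jump to full activation.
3. Use sweeps taken at similar times after break-in, with the same temperature and solutions for both regions. Na⁺ channel gating tends to shift during whole-cell recording.
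4. Confirm that block had reached a steady level. Cardiac channels are relatively resistant to TTX, so a small residual current at 30 µM is unsurprising.
5. Subtract the TTX sweep from the control sweep at each voltage, and measure the inward peak.
6. Divide by that cell's capacitance to obtain pA/pF.
7. Look through the individual current–voltage curves, then average by region. Compare the full curves, allowing in your statistics for several cells coming from one heart.

Report the result as TTX-sensitive Na⁺ current density in 20 mM external Na⁺. With currents this large, voltage control deserves most of your attention.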